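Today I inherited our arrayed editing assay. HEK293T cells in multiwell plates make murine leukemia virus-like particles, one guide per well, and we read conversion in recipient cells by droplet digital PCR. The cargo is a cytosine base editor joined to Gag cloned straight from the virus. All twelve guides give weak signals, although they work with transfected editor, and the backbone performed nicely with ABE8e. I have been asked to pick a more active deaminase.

Before shopping for enzymes, I need to know how much editor these wells deliver. Droplet counts cannot separate a slow enzyme from a scarce one. The producers must translate Gag to reach the editor, so native Gag codons could hold back the entire fusion. Free editor would never reveal that, and ABE8e may work well even when scarce.

My first order will therefore be the same Gag protein encoded with human-optimized codons. It goes into the fusion only. I will keep the export and localization signals, cleavage site, tag, editor and Gag-Pol helper as they are.

I will make old and new particles on the same day, then use ELISAs to get editor per unit of p30 capsid. That ratio separates fuller particles from more particles. After dose curves, I will compare matched doses guide by guide.

More cargo with more conversion would implicate supply. Unchanged cargo would send me to fusion expression and the fusion-to-helper ratio. More cargo without more conversion would justify examining the deaminase, along with guide loading, release and uracil repair. Support for recoding comes only from AncBE4max, so I cannot promise a gain.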